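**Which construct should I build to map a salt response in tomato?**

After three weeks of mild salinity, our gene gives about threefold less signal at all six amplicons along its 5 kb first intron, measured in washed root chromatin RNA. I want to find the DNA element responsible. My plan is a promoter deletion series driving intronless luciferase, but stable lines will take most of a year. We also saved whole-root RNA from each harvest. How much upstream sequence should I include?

**Best answer:** First establish that the response involves initiation, because an intronless reporter would miss a splicing effect. Washed chromatin may keep excised introns. If they decay slowly from the 5' end, their signal offsets the nascent gradient, and faster splicing also produces an even drop.

Run your amplicons on the whole-root RNA with genomic DNA standards, and examine the unsalted profile alone. A downward slope means lariat degradation is faster than elongation, in which case a salt/control total ratio rising toward the 3' end points to slower splicing. With an upward control slope, it points to faster splicing. Test slower lariat degradation as an alternative too.

Next, fit both sets of ratios using:

S(x) = F[(L − x)/v + 1/ks + fx/kd]

Here x is position, L is intron length, F is initiation, v is elongation speed, ks is splicing rate and kd is lariat degradation speed. Set retention f to 1 for total RNA and fit one value for chromatin. Constrain v by polymerase profiling and vary the baseline rates.

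Retention has only been inferred, so check whether f = 0 suffices, and trust directions over magnitudes. If F explains the drop, design your deletions. If ks does, build reporters containing the intron.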